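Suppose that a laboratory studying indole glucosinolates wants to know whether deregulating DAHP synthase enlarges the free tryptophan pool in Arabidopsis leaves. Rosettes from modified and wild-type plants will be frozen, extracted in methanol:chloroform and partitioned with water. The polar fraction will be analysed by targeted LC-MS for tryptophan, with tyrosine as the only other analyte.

The ordinary extraction suits this purpose. Whether a preparation is adequate depends on the compounds to be reported as well as on the tissue.

Leaves with deregulated DAHP synthase contain about a hundred times the normal amount of arogenate. Roughly half of it is converted to phenylalanine during unbuffered processing, so anyone measuring phenylalanine in these plants needs a pH 10 partition and alkaline resuspension. Here, however, the analytes are tryptophan and tyrosine, and both read the same with either preparation. Although plants make tyrosine from arogenate enzymatically, the breakdown that occurs in the tube does not inflate it.

The analyst should therefore weigh the frozen powder, extract it cold with an internal standard such as norvaline, and separate the phases with water. The upper phase is dried and redissolved for injection. Each amino acid is identified by its standard's retention time, quantified from a calibration curve, and normalised to internal standard and tissue mass. The genotypes can then be compared directly, and the laboratory should proceed with its protocol unchanged.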